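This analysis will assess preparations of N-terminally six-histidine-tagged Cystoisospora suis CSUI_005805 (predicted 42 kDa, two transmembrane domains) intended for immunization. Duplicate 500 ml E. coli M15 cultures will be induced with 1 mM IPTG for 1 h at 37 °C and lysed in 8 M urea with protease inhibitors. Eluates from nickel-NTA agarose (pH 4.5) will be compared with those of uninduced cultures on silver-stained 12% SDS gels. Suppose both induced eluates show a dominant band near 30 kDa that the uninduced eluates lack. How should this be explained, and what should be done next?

I picture the chain emerging after IPTG arrives. Its histidine tag comes first, and later come hydrophobic stretches that E. coli may handle badly. During that hour, a ribosome may stop early or a protease may clip the chain. Then urea and inhibitors largely halt digestion, but they cannot undo earlier cuts. Any piece retaining the N-terminus binds nickel and leaves at pH 4.5.

Could I be looking at a host protein instead? Histidine-rich SlyD binds nickel and runs not far below this position, but it should also appear in uninduced eluates. A contaminant would have to rise from undetectable by silver to dominant within an hour, in both cultures, and bind while unfolded. That is much less likely than the tagged product doing so.

Could the chain be intact and simply running fast? Transmembrane segments can bind extra SDS or stay compact, shifting migration. However, an apparent loss of 12 kDa is nearly 30%, which is a lot for only two helices. I cannot exclude it, but I favour a shortened chain.

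I would read the band as recombinant CSUI_005805, most likely a tagged N-terminal fragment produced inside the cells. Before immunizing, I would confirm it with an anti-His blot, including cells lysed directly in SDS buffer, and use mass spectrometry for identity, terminal coverage and, if possible, intact mass. I would also sequence the insert for a premature stop. If it is truncated, I would either use it as a defined partial antigen or try codon optimization, cooler induction and a C-terminal tag.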